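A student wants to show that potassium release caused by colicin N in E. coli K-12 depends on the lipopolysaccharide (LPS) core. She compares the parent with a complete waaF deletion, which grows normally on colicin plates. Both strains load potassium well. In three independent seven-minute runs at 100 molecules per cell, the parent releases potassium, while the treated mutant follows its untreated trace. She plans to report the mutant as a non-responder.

**Question 1. When can a strain chosen as receptor-free still release potassium?**

This can happen when the deleted gene only supplies a precursor. Losing galU restricts UDP-glucose but leaves the glucose transferase intact, so a little complete LPS may remain, and efflux can approach wild type. Growth assays can also rank strains differently from efflux, so plates alone cannot validate a control.

**Question 2. Does either concern apply to her strain?**

Neither does. The waaF gene encodes the transferase that adds the second heptose. Without that heptose, the core cannot extend to the glucose that colicin N needs, however much precursor is available. She has also tested the strain by efflux at her working dose and duration.

**Question 3. How should she finish the analysis?**

She should proceed as planned. She zeroes each trace at addition, subtracts untreated drift, and divides the mutant's corrected initial slope by the parent's for each run. Because treated and untreated mutant traces match, she can report a non-responder and conclude that efflux requires the LPS core under these conditions.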